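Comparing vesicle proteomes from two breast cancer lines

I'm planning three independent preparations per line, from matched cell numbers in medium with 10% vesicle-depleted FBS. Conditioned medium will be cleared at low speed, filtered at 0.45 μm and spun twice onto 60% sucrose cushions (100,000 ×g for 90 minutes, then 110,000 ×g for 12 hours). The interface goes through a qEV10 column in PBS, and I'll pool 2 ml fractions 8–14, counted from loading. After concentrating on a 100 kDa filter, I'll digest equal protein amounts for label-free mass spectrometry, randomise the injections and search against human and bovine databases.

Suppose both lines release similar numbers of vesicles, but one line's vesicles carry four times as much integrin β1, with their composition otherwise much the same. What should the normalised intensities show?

My first concern is whether soluble serum or cell proteins could travel with the vesicles and distort the comparison. Depleted FBS still contains abundant protein, and cushions don't remove it all. However, fractions 8–14 cover 14–28 ml from loading, and a qEV10 has a void volume of roughly 20 ml. I'd therefore be pooling some empty buffer and the early vesicle peak, well ahead of most albumin and other free protein. Some lipoproteins, large complexes and adsorbed proteins will remain, but the bovine search will identify much of the serum contribution.

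How much contamination would matter? To erase a fourfold difference at equal protein loading, vesicles would have to make up a fourfold smaller share of the protein in the high-integrin preparation. With the same medium, similar vesicle yields and this much purification, I think that is unlikely. A shared background would dilute both samples alike and leave the ratio intact.

I also wonder whether normalisation could cancel the increase. It would if most vesicle proteins rose together, but here the rest of the composition is similar. Even if integrin β1 made up a generous 1% of the protein, quadrupling it would add only 3% to the total, giving a ratio of about 3.9.

I therefore expect normalised integrin β1 intensity to be about four times higher in the enriched line, a log2 difference near 2, with most other vesicle proteins, including CD9, CD63 and CD81, near 1:1. I'd run the plan as written, quantifying β1 from human-specific peptides because the bovine sequence is similar.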